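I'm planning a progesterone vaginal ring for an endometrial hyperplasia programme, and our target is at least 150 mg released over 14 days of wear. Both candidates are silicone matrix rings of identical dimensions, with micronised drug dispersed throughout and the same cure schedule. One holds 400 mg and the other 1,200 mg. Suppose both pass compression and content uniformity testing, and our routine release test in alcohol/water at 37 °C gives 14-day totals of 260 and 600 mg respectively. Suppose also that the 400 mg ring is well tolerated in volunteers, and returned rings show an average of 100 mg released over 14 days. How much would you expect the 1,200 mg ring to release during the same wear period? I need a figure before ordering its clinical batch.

Start with the ring for which you have both measurements. It releases 260 mg in alcohol/water but only 100 mg in volunteers, about 7 mg a day. Something in the body is slowing it considerably.

Progesterone must first diffuse through silicone, then cross a little vaginal fluid and enter tissue. Alcohol makes removal from the surface easy, so your routine test mainly measures the first step. During wear, poor water solubility can make the second step the bottleneck.

Could the ring simply be running out? Three quarters of its drug remains, so no. Poor mixing or curing is also unlikely, given the uniformity and compression results, and good tolerability gives little reason to suspect frequent removal.

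We can roughly divide the fourteen days between the two resistances. Matrix diffusion time grows with the square of the amount released, so if 260 mg takes fourteen days, 100 mg takes about two. The remaining twelve days reflect transport outside the ring, which could therefore carry only about 117 mg in a fortnight even if the silicone offered no resistance.

Now triple the loading. Both rings contain undissolved crystals, so the dissolved drug is already at saturation, and their surface areas are identical. Extra drug keeps the depleted layer thinner but does nothing to speed removal outside. The matrix contribution falls to about half a day, leaving thirteen and a half days at a little over 8 mg a day. Scaling by the laboratory ratio would predict 230 mg, but that assumes silicone controls release in both settings.

I would expect about 110 mg over fourteen days, with a plausible range of 100 to 130 mg. This is a model estimate, but I am fairly confident that the ring will miss 150 mg. I would hold the clinical order and redesign for roughly half again as much surface area, confirming release from returned rings in a small wear study.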